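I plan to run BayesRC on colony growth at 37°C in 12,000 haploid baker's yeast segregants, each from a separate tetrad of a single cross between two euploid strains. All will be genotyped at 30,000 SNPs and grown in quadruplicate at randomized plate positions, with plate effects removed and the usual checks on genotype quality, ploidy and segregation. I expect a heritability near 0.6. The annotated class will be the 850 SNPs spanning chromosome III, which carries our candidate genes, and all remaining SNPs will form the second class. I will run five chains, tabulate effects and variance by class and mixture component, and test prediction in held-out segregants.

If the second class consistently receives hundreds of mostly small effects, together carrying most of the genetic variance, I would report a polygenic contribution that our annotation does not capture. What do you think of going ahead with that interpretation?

Your annotation boundary suits this cross well. Linkage would be a serious worry if the two classes were interleaved, because either could absorb the other's effects. But you have annotated a whole chromosome, and the others assort independently of it. With 12,000 segregants from separate tetrads, very little chromosome III signal should leak into the second class. Randomized replicates and your ploidy checks cover the obvious technical explanations, so I would trust a finding that most of the variance lies elsewhere. Since elsewhere holds 97% of the markers, your candidates could still be contributing more than their share.

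The word polygenic takes more thought. Your SNPs are about 400 bases apart, while each segregant carries only a few dozen crossovers. At that density, extra markers add little independent information and give the model more ways to divide one effect. The usual BayesRC prior encourages this for a major locus, because even its largest component has a variance of only 1% of the genetic variance. A locus explaining 20% may be fitted as many neighboring effects, and major loci are quite plausible for growth at 37°C. Meanwhile, hundreds of nearly empty SNPs can drift through the smallest component.

Your sample is large enough to confine a strong locus to a narrow region, but a table by class and component discards that positional information. A few strong regions and a widely dispersed background could both appear as hundreds of mostly small effects. Five chains could agree in either case, and held-out prediction could be equally good, because those segregants share the same linkage.

Go ahead with the experiment, but make the wording depend on one further summary of the same output. Within each posterior sample, calculate the variance of the combined genetic value in windows of about 50 to 100 kilobases, so that linked effects are counted together. If the variance is spread over many regions on many chromosomes, you can report a polygenic contribution with good confidence. If a handful carry most of it, report major loci outside chromosome III, and reserve polygenic for the dispersed remainder.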